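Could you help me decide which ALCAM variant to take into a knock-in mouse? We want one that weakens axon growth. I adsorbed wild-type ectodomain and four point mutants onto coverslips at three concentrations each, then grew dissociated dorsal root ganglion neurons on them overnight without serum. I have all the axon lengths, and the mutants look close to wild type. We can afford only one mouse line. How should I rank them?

Most people would first normalize each mutant to wild type. However, glass itself can sustain overnight outgrowth, apparently through cell-shed proteins, so even an inactive mutant could look normal. Not every lab finds this, so check uncoated coverslips.

Before choosing, retest on gold nanodots spaced 30 to 140 nm apart, with polyethylene glycol (PEG) blocking the glass between them. Orient each variant identically by binding its membrane-proximal His tag to nickel-loaded thiol-nitrilotriacetic acid on the gold. Once PEG-only controls stay empty, rank variants against wild type at matched spacings, scoring attachment and length separately.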